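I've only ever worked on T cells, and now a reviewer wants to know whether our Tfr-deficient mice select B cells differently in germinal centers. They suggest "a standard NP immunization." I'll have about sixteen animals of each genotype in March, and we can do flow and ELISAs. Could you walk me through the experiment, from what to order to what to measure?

I'd immunize with NP-KLH in alum and measure affinity maturation by ELISA, with germinal center (GC) flow alongside. NP is a hapten, and sparsely conjugated NP-BSA captures mainly high-affinity antibody, whereas densely conjugated NP-BSA also captures low-affinity antibody. I'm assuming your mice are B6, since the classic response is strain dependent.

Order NP-KLH, NP-PE, and low and high ratio NP-BSA (about NP2 and NP25) from LGC Biosearch, one lot each. You also need Alhydrogel, anti-mouse IgG1-HRP and TMB.

- Pilot three wild-type mice now to titrate NP-PE and make a reference serum pool.
- In March, use sex-matched littermates, keeping two per genotype unimmunized. Prebleed the rest and inject 100 µg intraperitoneally in 200 µl, mixed 1:1 with alum for 30 minutes beforehand.
- Take spleen and serum from seven per genotype on day 14 and seven on day 28, bleeding the latter weekly.
- Gate live B220-positive, Fas-high, CD38-low GC cells, then measure NP binding, IgG1, lambda, and dark and light zones (CXCR4 and CD86). Record numbers as well as frequencies, and confirm Tfr loss with CD4, CXCR5, PD-1 and Foxp3.
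- Coat plates overnight with each NP-BSA at 5 µg/ml, block with BSA, and run eight threefold serum dilutions from 1:500, with reference serum on every plate.

Your main readout is the NP2/NP25 titer ratio, which should rise toward one. A slower rise suggests impaired affinity maturation, while a smaller NP-binding GC fraction suggests expansion of carrier-specific or bystander cells. Anti-KLH and anti-dsDNA ELISAs help interpret that. Report both NP titers too, since quantity can change independently of affinity.

NP-OVA is the better choice if you plan OT-II transfers. Either way, freeze spare splenocytes. If the reviewer wants direct evidence of selection, you can then sort GC cells and have VH186.2 sequenced for the affinity-enhancing W33L mutation.

Standard, densely conjugated immunogens favor NP so strongly that they can hide altered competition between specificities. If that becomes the question, pilot NP-OVA at about 3 and 9 NP per OVA, which should favor OVA and NP respectively. Then stain day 8 GCs with NP-PE and OVA tetramers and compare the ratio between genotypes under each conjugate. This measures early competition, which Tfr loss may not affect, so I'd keep it as a follow-up.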